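A hasty reader, seeing that the L95D mutant of an equine viral Rev protein neither self-associates nor exports RNA, would conclude that export always requires self-association. But the mutation also disrupts Rev's localization to the nucleus. Adding a localization signal recovers activity on short RNAs without restoring self-association.

Likewise, a double mutation in the scaffold protein TKS5 removes lipid binding and recruitment to endosomes, making lipids seem essential. Yet recruitment fails mainly because one of the substitutions breaks association with a protein partner. In each case, a supposedly selective change disables two things.

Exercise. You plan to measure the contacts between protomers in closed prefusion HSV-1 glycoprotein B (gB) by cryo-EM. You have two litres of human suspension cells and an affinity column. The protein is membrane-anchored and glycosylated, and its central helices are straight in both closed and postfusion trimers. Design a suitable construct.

Solution. The wanted and unwanted forms share a structural element, so attacking it to remove one risks removing both. A helix-breaking proline such as H516P corresponds to the Rev and TKS5 mutations. The postfusion state is its intended casualty, like self-association or lipid binding. The closed state is the unintended one, like nuclear localization or partner association, probably because it also needs the straight helix. The mutant adopts an open, primed form, so you would underestimate how tightly the protomers pack.

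Unlike those experiments, this one needs no mutation. Express wild-type residues 31–904 with a signal peptide and N-terminal tag, and extract gently in DDM/CHS at pH 8. Expect roughly 80% closed particles, and select them by three-dimensional subclassification. The disulfide S392C/A527C, without proline, gives uniform closure if required, but measure contacts near residue 392 in wild type, because the cross-link distorts that loop.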